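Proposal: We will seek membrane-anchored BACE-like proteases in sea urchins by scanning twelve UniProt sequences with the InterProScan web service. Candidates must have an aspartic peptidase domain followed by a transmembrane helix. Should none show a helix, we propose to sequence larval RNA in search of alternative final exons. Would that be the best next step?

Review: This fallback assumes that the software examines a catalogued sequence afresh. It may instead retrieve an earlier record, and whatever that record excludes will seem absent from the protein. All twelve candidates are catalogued, so you could spend months hunting for exons to supply anchors they already have.

Around 2013, web InterProScan could withhold helices without warning when a query was identical to a UniProt entry. One substitution restored them. The probable explanation is that precalculated results lacked TMHMM, reportedly because of its licence. Other versions may differ, but an empty result would not yet show solubility.

Make the first fallback a direct run of TMHMM and SignalP on the twelve originals. If that also finds no anchor, compare their C-termini with those of homologs, remembering that anchored BACE-like proteases are roughly 100 residues longer than soluble cathepsins. Turn to RNA only after both checks.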